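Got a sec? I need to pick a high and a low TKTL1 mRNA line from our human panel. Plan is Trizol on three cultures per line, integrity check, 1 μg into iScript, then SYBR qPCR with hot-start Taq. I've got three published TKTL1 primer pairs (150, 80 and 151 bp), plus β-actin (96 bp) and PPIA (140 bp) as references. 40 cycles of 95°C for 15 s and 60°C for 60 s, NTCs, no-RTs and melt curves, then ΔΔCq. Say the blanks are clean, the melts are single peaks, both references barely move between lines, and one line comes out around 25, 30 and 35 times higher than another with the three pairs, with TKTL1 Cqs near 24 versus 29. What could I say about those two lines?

ΔΔCq assumes that each product doubles every cycle, so a five-cycle gap becomes 32-fold. If an assay runs below that efficiency, the error compounds, but only over the Cq difference between your samples. The cycles they have in common cancel, so the relevant number here is five, even though you run 40.

Could unequal efficiencies between TKTL1 and the references mislead you, then? Both references barely move between lines, so their correction is close to one whatever their efficiencies. That leaves TKTL1 itself. At 90% efficiency, five cycles is about 25-fold, and even at a poor 80% it is about 19-fold. That trims the number but comes nowhere near erasing or reversing the difference. Your three primer pairs also agree to within about half a cycle, which makes a quirk of any one assay an unlikely explanation. Clean blanks and no-RTs, with single melt peaks, support a specific signal from RNA, and Cqs of 24 and 29 are both in a normally quantifiable range.

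You can say that one line has roughly 30 times as much TKTL1 mRNA as the other under your culture conditions, with estimates of 25- to 35-fold across three primer pairs, normalised to β-actin and PPIA. Report the spread across your three cultures alongside that, and describe the lower line as low but detectable. You have your high and low lines.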